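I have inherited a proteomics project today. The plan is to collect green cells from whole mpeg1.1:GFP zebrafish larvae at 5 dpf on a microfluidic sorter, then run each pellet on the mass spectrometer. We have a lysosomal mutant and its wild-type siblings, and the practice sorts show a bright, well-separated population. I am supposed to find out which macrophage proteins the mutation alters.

Each protein intensity arises from every cell lysed in the tube, so I need to know what the sorter admits. Metaphocytes, neutrophils, NK-like cells and dendritic-like cells already express *mpeg1.1* at this stage. Their GFP is real, and excluding autofluorescence will leave them in.

My signal is (1 − f)M + fC, where M and C are abundances in macrophages and contaminants, and f is the contaminants' share of protein. If the mutant simply has fewer macrophages, f rises and I get false hits.

I will therefore cross in red *mfap4*, add a neutrophil color for exclusion if possible, and collect red and green cells. That remedy is unproven in our fish. For both genotypes, I will test by qPCR whether *epcam*, *lyz*, *eomesa* and *flt3* fall relative to GFP-only and total GFP fractions. The last matters most, as dendritic-like cells might also be red. In situ staining will show how many contaminants remain and whether I am discarding macrophages.

Without that evidence, I can only claim a proteome of mpeg1.1-positive cells.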